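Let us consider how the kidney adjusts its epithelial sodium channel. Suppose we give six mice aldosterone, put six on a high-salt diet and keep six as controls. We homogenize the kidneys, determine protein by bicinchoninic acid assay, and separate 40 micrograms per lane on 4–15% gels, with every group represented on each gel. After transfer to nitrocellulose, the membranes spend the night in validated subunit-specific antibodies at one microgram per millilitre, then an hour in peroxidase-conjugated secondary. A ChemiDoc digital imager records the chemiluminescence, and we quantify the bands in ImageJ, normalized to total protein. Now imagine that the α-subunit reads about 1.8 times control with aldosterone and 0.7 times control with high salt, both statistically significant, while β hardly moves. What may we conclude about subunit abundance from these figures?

We first ask whether band intensity is a fair measure of the amount of each subunit. The antibodies are validated, normalization to total protein corrects for uneven loading, and because every gel carries all three groups, differences between blots cannot pass for an effect of treatment.

We might still wonder about saturation, since chemiluminescence is proportional to protein only over a limited range. To mislead us seriously, the bands would have to lie near the top of that range. A digital imager, however, has a far wider working range than film and flags saturated pixels, and the channel subunits are scarce proteins in whole kidney. Our highest and lowest α values differ by only about 2.6-fold, a span that an ordinary exposure covers comfortably. Saturation would also shrink differences, so it could not have created the changes in α, and we have no reason to think the β bands are at a ceiling.

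The directions make physiological sense as well. Aldosterone induces the α-subunit in the kidney, while a high-salt diet suppresses the animal's own aldosterone.

We may therefore take the figures at face value. Per unit of kidney protein, α-subunit abundance rises by roughly 80% with aldosterone and falls by roughly 30% with high salt, while β changes little. The two subunits are regulated differently, with α the one whose abundance responds to these treatments.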